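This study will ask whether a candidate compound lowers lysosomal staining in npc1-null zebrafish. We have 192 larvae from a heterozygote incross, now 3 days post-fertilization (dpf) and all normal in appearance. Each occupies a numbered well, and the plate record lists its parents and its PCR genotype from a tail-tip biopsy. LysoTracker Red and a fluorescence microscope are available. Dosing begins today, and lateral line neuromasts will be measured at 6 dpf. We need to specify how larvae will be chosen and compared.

Most people would first choose the mutants from the plate record and begin dosing, and that is correct here.

Selection becomes difficult when fluorescence has to reveal genotype at 3 dpf. Freshly stained mutants are barely brighter than their siblings, so they must spend about two hours in dye-free water before being picked by their persistently bright olfactory placodes. Otherwise, siblings can enter the treatment groups and pass for rescues. Our larvae already have individual PCR genotypes, so brightness plays no part in choosing them and no sorting stain or wait is needed.

We will proceed as follows.

1. We will select recorded homozygous mutants and wild types, excluding ambiguous calls and preserving each larva's identity.
2. We will randomly assign mutants to vehicle, the candidate, or 2.5 mM 2-hydroxypropyl-β-cyclodextrin as a positive control. Wild types in vehicle will provide the normal reference.
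3. We will treat for three days at 28.5°C, recording deaths and abnormalities.
4. At 6 dpf, we will rinse twice in egg water, stain for one hour in the dark with 1 µM LysoTracker Red, and rinse three times.
5. We will anesthetize small batches in 0.16 mg/ml tricaine and image them with fixed settings, at matched times after staining.
6. A scorer blind to group will measure the same neuromasts in every fish, subtract background, and calculate one mean per larva.
7. We will check that vehicle-treated mutants are brighter than wild types, by roughly half again, and that cyclodextrin brings the signal close to normal.
8. We will report the difference between candidate-treated and vehicle-treated mutants with a confidence interval.

A reduction will support an effect on neuromast staining. Because neuromasts touch the water directly, any claim about the liver or survival will require separate measurements.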